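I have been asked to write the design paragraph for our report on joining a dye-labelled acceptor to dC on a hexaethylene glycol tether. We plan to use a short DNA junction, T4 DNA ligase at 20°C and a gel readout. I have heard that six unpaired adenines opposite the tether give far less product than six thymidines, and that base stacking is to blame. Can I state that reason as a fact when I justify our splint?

Most people would first write "because the adenines stack," but that claims too much. I can say plainly that six adenines give roughly 10 to 40 times less product than six thymidines. The explanation is only likely. Spacer bases may also affect ligase binding or junction positioning, since thymidines are faster even at two bases, where both should fit. I will write that long adenine runs probably stay stacked and hold the junction out of reach, and specify two thymidines, slight ligase excess, at most 33 µM ATP and a mismatched control.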